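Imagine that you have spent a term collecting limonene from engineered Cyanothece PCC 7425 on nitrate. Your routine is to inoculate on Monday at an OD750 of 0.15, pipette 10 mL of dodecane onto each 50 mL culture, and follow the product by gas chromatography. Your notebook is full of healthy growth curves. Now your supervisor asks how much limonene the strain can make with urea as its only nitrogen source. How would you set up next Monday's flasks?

Inoculate on Monday, but save the dodecane for Thursday. Your notebook only shows that cells tolerate it on nitrate. On urea, it holds dilute cultures back, and that setback lowers later production. Waiting 72 hours probably costs little, because so few cells make little limonene.

That timing rests on just one strain, so check it. Whenever you change medium, run triplicates with immediate, delayed and no dodecane. Divide the growth of overlaid flasks by that of solvent-free flasks to see the harm, then pick the schedule that recovers the most product per litre of culture.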